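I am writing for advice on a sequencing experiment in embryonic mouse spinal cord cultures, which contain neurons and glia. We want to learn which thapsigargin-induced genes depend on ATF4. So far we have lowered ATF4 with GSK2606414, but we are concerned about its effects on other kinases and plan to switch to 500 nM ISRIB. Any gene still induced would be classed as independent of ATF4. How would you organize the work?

Hold off on the libraries until you know that ISRIB lowers ATF4 in your neurons. It cannot be assumed to replace a PERK inhibitor. In cortical neurons from rats, your ISRIB dose can leave the ATF4 response to 100 nM thapsigargin almost whole while relieving some of the translational block. Were that true in spinal neurons, you would label real ATF4 targets as independent. The finding is lightly supported and other reports differ, so run this pilot.

Use a few thapsigargin concentrations, each alone, with ISRIB, and with 2 µM GSK2606414, plus a vehicle group. Your old inhibitor shows how far ATF4 can fall. On the same day, confirm that the ISRIB prevents ATF4 induction in stressed HEK293 cells.

Give the most care to locating the ATF4. Fix at around 6 and 24 hours, stain for ATF4 and MAP2, and measure nuclear intensity minus background in neurons and other cells separately. Glia may lose ATF4 while adjacent neurons retain it, and a bulk extract would blend the two. Check CHOP and heme oxygenase 1 too, since their persistence would suggest that downstream genes remain switched on.

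Next, establish whether ISRIB acts in the neurons. Following five hours of treatment, supply 50 µM homopropargylglycine for 30 minutes in medium lacking methionine. Detect incorporation by click chemistry, neuron by neuron, and include cycloheximide to define the floor.

Convert each measurement to the share of the stress effect undone, using (stress − stress with drug)/(stress − vehicle). If translation is partly rescued and neuronal ATF4 is barely touched, ISRIB is working but cannot serve as your ATF4 blocker. Use ATF4 knockdown instead. Even if ATF4 does fall, confirm your main hits genetically, because both drugs also alter general translation.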